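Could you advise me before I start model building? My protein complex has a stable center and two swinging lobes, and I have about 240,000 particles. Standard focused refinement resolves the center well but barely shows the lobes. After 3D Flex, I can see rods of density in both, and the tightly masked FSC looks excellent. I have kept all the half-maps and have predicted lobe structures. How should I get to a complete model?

Most people would refine everything against the flexible map at its masked resolution. However, its halves share a deformation model, which may create correlated solvent noise that a tight mask hides. Noise substitution does not test for this.

First calculate FSCs from the unfiltered half-maps of both reconstructions, unmasked and with the same tight mask. Follow the unmasked curves to Nyquist. A late plateau, bump or rise unique to the flexible map suggests overfitting. If both show it, check for duplicate particles. Also compare local resolution and density, region by region.

If overfitting is suggested, distrust detail from its onset onward. Use the flexible map only for lobes resolved clearly more coarsely, low-pass filtered to their local resolution or slightly coarser. Fit your predictions with distance restraints, ignoring side chains, and check the helices. Then refine the full model against the focused map with reference restraints, and calculate the model-map FSC there.

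A clean curve with better density permits refinement against the flexible map to its local resolution, without proving it unbiased. Either way, report both curves and each region's source map.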